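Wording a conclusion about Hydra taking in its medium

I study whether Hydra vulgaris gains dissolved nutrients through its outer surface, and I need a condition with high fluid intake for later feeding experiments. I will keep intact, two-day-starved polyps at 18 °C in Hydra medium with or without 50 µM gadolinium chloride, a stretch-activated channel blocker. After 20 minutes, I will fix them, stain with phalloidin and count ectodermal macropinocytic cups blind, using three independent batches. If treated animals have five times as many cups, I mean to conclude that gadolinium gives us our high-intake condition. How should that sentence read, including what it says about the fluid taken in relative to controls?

A fixed animal shows me the cups that were open at one instant, while my feeding experiments depend on the volume brought inside over time. I need to work out how far one can stand in for the other.

I am not much troubled by the count itself. Blind scoring and three independent batches make bias or chance unlikely explanations for a fivefold difference, and both groups share their starvation and temperature. If gadolinium made the polyps contract, more cups could crowd into a field, but crowding alone would hardly give five times as many. Swallowing through the mouth would not create ectodermal cups either.

The stronger rival is that cups last longer. The number I see is roughly their rate of formation multiplied by their lifetime. Five times as many could mean that they form five times as often, or that they form at the usual rate and take five times as long to close. If they stall altogether, intake could even fall. Twenty minutes leaves time for such a backlog, and phalloidin stains a stalled cup as readily as a productive one. Blocking stretch-activated channels might well release a brake on cup formation, but gadolinium also affects other calcium channels and binds membrane lipids, so I cannot assume that closure is untouched.

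Even if every cup closes normally, smaller cups would each capture less fluid. Nothing in my design measures closure or volume, and more replicates would only reproduce the ambiguity. What separates these explanations is a fluid marker accumulating in sealed vesicles.

I will write: "Gadolinium (50 µM, 20 minutes) increased the number of ectodermal macropinocytic cups fivefold; fluid intake relative to controls was not measured." Higher intake is plausible, but I cannot claim its direction or size from cups alone. Before calling this our high-intake condition, I will compare fluorescent dextran internalized by the ectoderm of treated and control polyps after a timed pulse and wash.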